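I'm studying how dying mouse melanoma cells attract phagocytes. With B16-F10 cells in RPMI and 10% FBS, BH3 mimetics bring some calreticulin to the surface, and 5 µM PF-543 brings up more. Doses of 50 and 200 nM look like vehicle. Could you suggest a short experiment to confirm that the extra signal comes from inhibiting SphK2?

Leave the isoform open until you have tested in delipidated serum. Your FBS supplies sphingosine-1-phosphate (S1P), which may conceal the effect of blocking SphK1. A day after plating, rinse and titrate PF-543 in 5% delipidated versus ordinary FBS, focusing on 100 nM. Keep the mimetics submaximal in each medium, and divide the combination signal by that medium's mimetics-only signal. Nanomolar enhancement after delipidation supports SphK1 inhibition being enough there. This masking mechanism remains unproven, so see whether restoring albumin-bound S1P reverses the effect.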